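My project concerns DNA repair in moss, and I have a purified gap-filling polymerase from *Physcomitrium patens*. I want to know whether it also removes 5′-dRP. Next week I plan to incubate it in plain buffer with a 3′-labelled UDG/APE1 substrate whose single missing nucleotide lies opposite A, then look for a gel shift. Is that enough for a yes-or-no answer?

A negative would not settle it. Lyase chemistry works without metal or nucleotide, yet *Bacillus subtilis* LigD appears inactive on a UDG/APE1 gap until it can fill it. Your polymerase may or may not share that behaviour.

Prepare two reactions containing Mn²⁺ and give one dTTP, trying 10 µM first and adjusting as needed. Total all strands that have lost dRP, including any sealed ones, relative to a polymerase-free control. A large increase with dTTP means that omitting it hides activity. Base your answer on this pair.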